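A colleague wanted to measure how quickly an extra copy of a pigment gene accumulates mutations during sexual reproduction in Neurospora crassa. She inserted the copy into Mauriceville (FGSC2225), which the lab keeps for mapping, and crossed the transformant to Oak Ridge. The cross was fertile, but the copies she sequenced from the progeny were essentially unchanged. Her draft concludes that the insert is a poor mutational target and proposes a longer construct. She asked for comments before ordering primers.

Change the host before changing the construct. Duplications are mutated by repeat-induced point mutation (RIP), and Mauriceville, a natural mutant of the rid gene, largely lacks this activity. Expect its genome to gain a handful of mutations per cycle, where a proficient genome gains over a hundred. RIP acts before the parental nuclei fuse, and a proficient mate does not rescue Mauriceville. I would repeat the work as follows.

1. Check rid in both parents, and run a pilot cross for any strain of unknown activity. Rebuild the duplication in a proven proficient host. Alternatively, cross it into one, select progeny carrying both the duplication and functional rid, and cross again.

2. Sequence the parents and all four meiotic products of each ascus. Count each 2:2 mutation once, assign its parent from flanking polymorphisms, and list 3:1 events separately.

3. Split the genome into duplicates (self-alignments above 65% identity over at least 100 bp), their 400 bp flanks, and the rest. Divide each count by the fraction of simulated mutations recovered in that class.

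4. Divide each parent's corrected total by the number of asci. Average the parents only if both are proficient, since including a deficient one roughly halves the rate.

5. Inspect each genome's signature. Active RIP puts nearly 90% of mutations in duplicates, and about 90% of those are C-to-T or G-to-A, mostly clustered on one strand. A few scattered changes suggest deficiency.

6. Count mutations in the insert and other coding sequence directly, because scaling from the genome total overstates coding mutations about tenfold.

Mauriceville's defect may be partial, and its effect on engineered copies is inferred from limited evidence on native repeats. Comparing the same construct in both hosts would test that inference. Proficient strains also differ, so use several crosses before calling a rate typical.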